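An imager studying rarely firing neurons would assume that plenty of a sensitive calcium indicator simply reveals more. In the mouse dentate gyrus, however, strong expression of a slow indicator raises excitability, possibly by buffering calcium, and can bring on seizures weeks later.

Error can also run downwards. Pipette recordings from pairs of rat hippocampal neurons can miss many connections, possibly because nucleotides escaping from the tips dampen synapses before recording starts. Both procedures intervene in the activity that they are meant to document.

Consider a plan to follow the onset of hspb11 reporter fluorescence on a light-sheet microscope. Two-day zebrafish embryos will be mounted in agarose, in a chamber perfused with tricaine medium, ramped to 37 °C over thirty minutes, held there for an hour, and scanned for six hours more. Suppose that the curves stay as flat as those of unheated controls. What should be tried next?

The conditions that permit recording also act on the specimen throughout its stimulation, and such conditions can remove a response before any detector has a chance to register it. The perfused anesthetic resembles the escaping pipette solution, with quiet muscle in place of quiet synapses. A flat curve could then be blamed wrongly on weak heating. Unlike the calcium indicator, however, the drug probably cannot just be diluted, since stillness itself is the likely problem.

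Mild heat appears to induce this reporter through muscle activity, and tricaine during a one-hour treatment at 37 °C abolishes induction. The ramped protocol should be checked for the same loss. Reproduce it in small wells, crossing heat with tricaine in four groups of 20–30. If only the freely moving, heated embryos brighten, build the time course from separate batches, each anesthetized and mounted only when its image is due.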